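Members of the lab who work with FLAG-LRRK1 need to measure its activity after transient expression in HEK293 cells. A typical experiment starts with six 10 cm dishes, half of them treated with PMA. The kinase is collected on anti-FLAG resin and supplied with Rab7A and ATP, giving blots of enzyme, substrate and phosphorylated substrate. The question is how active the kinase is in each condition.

Most people reach for 1% Triton X-100, which gives plenty of LRRK1 but little activity.

1. Lyse in 0.3% CHAPS instead, because it keeps activity nearer that of recombinant enzyme. A dearer alternative is 1% digitonin.
2. Leave Triton out of every wash to protect the captured kinase.
3. Test both CHAPS and Triton once against recombinant LRRK1, as the evidence is sparse. Compare (phospho-Rab7A / total Rab7A) / LRRK1 signal, since recovery alone hides the loss.
4. Reserve Triton for direct phospho-Rab7A blots, where it extracts about twice as much Rab7A.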